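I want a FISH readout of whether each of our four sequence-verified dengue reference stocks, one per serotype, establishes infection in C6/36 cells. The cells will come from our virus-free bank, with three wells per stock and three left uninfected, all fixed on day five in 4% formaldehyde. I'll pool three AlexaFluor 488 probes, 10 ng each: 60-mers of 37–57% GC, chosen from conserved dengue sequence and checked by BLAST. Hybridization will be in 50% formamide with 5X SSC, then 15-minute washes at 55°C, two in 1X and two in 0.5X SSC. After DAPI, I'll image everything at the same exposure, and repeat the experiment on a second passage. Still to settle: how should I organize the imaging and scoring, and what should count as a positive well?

Dengue RNA should appear in the cytoplasm, and the uninfected wells will show how much green signal comes from autofluorescence and nonspecific binding. Code the wells, choose about five fields per well at preset positions, focus using DAPI, and score at least 200 cells per well. For each run, set the cell threshold from uninfected cytoplasmic intensity, for example its 99th percentile, and apply it throughout. Report percent positive per well, comparing each stock with the controls. Fix the cutoff beforehand: a reasonable positive well has at least 5% of cells above threshold, with clear cytoplasmic staining. Call a stock infectious when its replicate wells meet that rule in both passages.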